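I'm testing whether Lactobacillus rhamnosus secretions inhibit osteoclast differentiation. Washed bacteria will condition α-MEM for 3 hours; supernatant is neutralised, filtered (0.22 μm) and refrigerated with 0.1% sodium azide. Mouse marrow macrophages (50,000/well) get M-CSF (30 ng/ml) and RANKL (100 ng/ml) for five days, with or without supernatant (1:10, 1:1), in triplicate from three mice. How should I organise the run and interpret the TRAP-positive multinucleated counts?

Let's follow the supernatant into the well. The bacteria release products into α-MEM, including lactate, while consuming some nutrients. Neutralising removes the acidity but leaves the lactate, and filtering removes the bacteria. Then we add 0.1% sodium azide, about 15 mM, and no later step takes it out.

At 1:10 our macrophages receive roughly 1.5 mM azide, and at 1:1, meaning equal volumes, nearly 8 mM. Azide inhibits cytochrome c oxidase at these concentrations, and the exposure lasts five days. Precursors must survive, expand their mitochondria and fuse before we can count them, so we should expect substantial suppression at the lower dose and probably extensive death at the higher one. Either way they disappear from the TRAP-positive multinucleated count. We would see convincing dose-dependent inhibition, repeated in all three mice, even if the bacteria secreted nothing active. An azide-matched control would expose this, but would leave little healthy differentiation against which to measure an effect.

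Lactate and nutrient depletion travel into the well too. After only three hours they are probably modest, unless the suspension is dense, and we can measure lactate and glucose and match them. We also need to keep final serum and cytokine concentrations equal, since adding half a volume of supernatant would otherwise dilute them.

So we should leave out the azide and use the filtered supernatant fresh or from single-use aliquots at −80 °C, remaking any already preserved. For each mouse, we run M-CSF alone, M-CSF plus RANKL, and RANKL cultures with each dilution of either supernatant or identically processed bacteria-free medium, renewing treatments at each feed. We count TRAP-positive cells with at least three nuclei, alongside total nuclei and viability, and average the triplicates within each mouse. Fewer osteoclasts than in the matched medium, with viability preserved, would support inhibited differentiation. Counts from azide-containing supernatant cannot be attributed to the bacteria.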